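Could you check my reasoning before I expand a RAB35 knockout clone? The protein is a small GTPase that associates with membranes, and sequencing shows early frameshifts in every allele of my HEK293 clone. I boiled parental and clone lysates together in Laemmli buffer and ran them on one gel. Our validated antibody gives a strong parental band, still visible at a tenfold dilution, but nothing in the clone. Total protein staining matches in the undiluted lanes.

Your reading is sound. I would ask for unheated aliquots if the band were also missing from the parental cells, since boiling can make even compact membrane-associated proteins undetectable. Your parental lysate went through the same heating and remains detectable after dilution, so that treatment does not explain the empty clone lane. Keep your protocol, expand the clone, and confirm with a fresh lysate before freezing stocks. Report the frameshifts and describe RAB35 as not detected, at a level below roughly a tenth of that in parental cells.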